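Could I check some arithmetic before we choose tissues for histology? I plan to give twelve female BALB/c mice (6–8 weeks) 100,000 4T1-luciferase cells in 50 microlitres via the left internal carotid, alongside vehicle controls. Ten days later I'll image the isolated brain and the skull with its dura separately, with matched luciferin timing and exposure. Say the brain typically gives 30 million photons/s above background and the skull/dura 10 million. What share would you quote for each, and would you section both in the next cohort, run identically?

Let's put the total on the board first: 30 plus 10 gives 40 million photons/s, which splits three to one. Now we ask what differs between the two specimens besides tumour burden.

Matched timing and exposure take care of the camera settings, but tissue optics won't cancel. Deep brain deposits shine through millimetres of tissue, whereas exposed dural deposits lose little light and have better access to oxygen. That could shift the cell ratio severalfold, probably towards the brain, so we should describe our percentages as shares of detected light. Would it change what we section? Even if we undercounted the brain threefold relative to the skull, the skull/dura would still hold a tenth of the burden, which is well worth examining.

We might also wonder whether a bolus of 100,000 cells influences where they lodge. It could, and that would matter if we were generalising to spontaneous metastasis. But we are choosing tissues for a cohort given the same dose by the same route, so any such effect carries over and our prediction holds.

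So we quote 75% brain and 25% skull/dura, as shares of the combined background-subtracted ex vivo signal, and yes, we section both. We keep the dura attached and decalcify the skull, so that histology can show whether that quarter comes from dura, bone or marrow.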